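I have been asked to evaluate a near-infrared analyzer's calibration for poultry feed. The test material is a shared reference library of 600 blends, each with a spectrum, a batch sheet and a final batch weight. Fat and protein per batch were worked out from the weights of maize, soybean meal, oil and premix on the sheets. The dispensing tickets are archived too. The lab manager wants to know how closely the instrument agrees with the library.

Audit the batch sheets first, then score the analyzer against both the original and the corrected library. The spectrum reflects what entered the mixer, whereas the reference reflects what somebody typed. If I simply subtract one from the other, an extra zero in an oil weight becomes instrument error. A few such entries could set the fat agreement limits almost by themselves.

Before viewing predictions, I'll summarize the spread and extremes of each target and look for impossible feeds. I also need to compare every component with its normal inclusion and add the components up, since a believable final weight can sit beside a corrupt oil entry.

The tickets give me independent evidence. I'll change weights only where that evidence is clear, recompute all totals, and record why. Real high-fat blends stay, and faulty sheets I cannot reconstruct come out of the corrected version. Disagreement with the analyzer is never sufficient grounds.

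With d as analyzer minus reference, I'll report mean(|d|) and mean(d) ± 1.96 × SD(d) for each version, stating how many blends I changed or removed.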